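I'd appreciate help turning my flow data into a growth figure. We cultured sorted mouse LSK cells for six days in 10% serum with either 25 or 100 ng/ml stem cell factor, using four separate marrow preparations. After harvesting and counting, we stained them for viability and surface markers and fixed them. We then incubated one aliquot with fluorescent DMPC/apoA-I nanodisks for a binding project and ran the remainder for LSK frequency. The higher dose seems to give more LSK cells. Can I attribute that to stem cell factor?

You can, provided the difference holds across your preparations. The time to worry about apoA-I nanodisks is when living LSK cells spend days with them, since even cargo-free particles can then add to the harvest. Yours met the disks only after counting and fixation, in a separate aliquot. The disks could not have affected growth, so treat this as an ordinary comparison of two cytokine doses.

First, open the files collected for LSK frequency. Exclude debris, doublets and cells marked as dead before fixation. Draw the lineage, Sca-1 and c-Kit boundaries using controls fixed in the same way, and hold those boundaries constant between doses.

Second, divide the LSK events by all viable single-cell events. Multiply this fraction by the viable count recorded at harvest. Use the count for the whole well, taken before you split the sample, so that removing the binding aliquot does not reduce your apparent yield.

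Third, average any replicate wells to give one total count and one LSK count per dose for each marrow preparation.

Fourth, divide the value at 100 ng/ml by the value at 25 ng/ml within each preparation. The lower dose is the proper reference, and cultures containing empty disks would add nothing to this question.

Fifth, run a paired t test on the log-transformed counts, with the four preparations as your independent units. Report the geometric mean ratio and its confidence interval, which may be wide with so few pairs.

Finally, make one panel for total viable cells and another for absolute LSK cells, showing every pair. Percentages alone could obscure a real gain. If the analysis supports an increase, the legend can say that the higher stem cell factor dose yielded more cells with the LSK phenotype.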